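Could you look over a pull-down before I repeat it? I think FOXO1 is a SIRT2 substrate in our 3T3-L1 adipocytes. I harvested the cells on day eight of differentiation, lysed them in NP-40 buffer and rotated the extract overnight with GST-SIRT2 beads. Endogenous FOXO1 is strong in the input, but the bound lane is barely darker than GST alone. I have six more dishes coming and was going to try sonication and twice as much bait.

Use those dishes to change what happens before harvest. Enzymes often grip substrate more tightly than product, and the adipocytes' own sirtuins may already have deacylated FOXO1. Your antibody would still show a strong input, and neither sonication, extra bait nor inhibitor in the lysis buffer would put the modification back.

Give three dishes 10 mM nicotinamide for 24 hours and three dishes vehicle. Lyse cold, then incubate about 500 µg of each extract with 30 µg of immobilized GST-SIRT2 overnight at 4°C, adding no NAD⁺. Include GST-only beads for both. Wash five times, blot, and divide each bound signal by its own input, since treatment may alter FOXO1 levels.

Lyse a parallel portion with 10 mM nicotinamide and 1 µM trichostatin A, immunoprecipitate FOXO1 and probe for several acyl groups. Evidence for pretreatment is limited, so let acylation, abundance and viability guide your dose and timing. Better capture would suggest a substrate relationship, but nicotinamide inhibits sirtuins broadly, and proof needs a direct deacylation assay.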